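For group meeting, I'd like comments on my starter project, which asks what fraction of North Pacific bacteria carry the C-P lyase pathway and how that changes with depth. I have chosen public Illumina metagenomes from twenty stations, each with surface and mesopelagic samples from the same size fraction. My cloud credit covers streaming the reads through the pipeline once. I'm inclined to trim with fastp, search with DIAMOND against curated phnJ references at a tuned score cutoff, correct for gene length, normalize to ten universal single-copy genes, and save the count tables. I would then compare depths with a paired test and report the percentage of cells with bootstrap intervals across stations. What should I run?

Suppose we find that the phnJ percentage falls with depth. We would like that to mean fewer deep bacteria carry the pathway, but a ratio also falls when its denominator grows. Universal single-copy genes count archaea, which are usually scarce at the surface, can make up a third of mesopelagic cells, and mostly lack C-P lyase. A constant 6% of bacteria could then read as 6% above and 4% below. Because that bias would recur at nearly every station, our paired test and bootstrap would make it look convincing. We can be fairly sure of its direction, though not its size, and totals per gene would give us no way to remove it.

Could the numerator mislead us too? It could, and with one gene we would have no way to tell. A short read covers only a few dozen amino acids, so a fragment of another protein might pass the cutoff however well the references are curated. If true carriers are rare, a small background could outnumber them, and a background that changes with depth could set the trend. What else should be true if our hits really count pathways? Other required subunits, such as phnI and phnM, should give roughly the same percentage. We cannot know beforehand whether they will, and this pass is our only chance to look.

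Let's search all three genes and the ten markers together, saving separate counts by gene and best-hit lineage so that we can also remove archaea. We then compare the three normalized estimates, their lineages and their depth trends. If they agree, we apply the planned statistics. Otherwise we report each, provisionally favour the lower, taxonomically plausible values, and claim no trend unless all three share it.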